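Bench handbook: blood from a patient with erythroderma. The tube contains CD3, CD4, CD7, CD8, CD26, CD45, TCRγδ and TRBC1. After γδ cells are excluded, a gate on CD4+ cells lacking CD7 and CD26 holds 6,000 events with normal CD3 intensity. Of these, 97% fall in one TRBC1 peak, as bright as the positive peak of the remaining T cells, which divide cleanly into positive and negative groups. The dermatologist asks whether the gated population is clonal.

Most people would compare the TRBC1-positive percentage with the usual 85% cutoff, and here that is correct.

1. Confirm how the cells were selected. This gate rests on CD4, CD7 and CD26, so uniform TRBC1 staining counts as independent evidence.
2. Inspect the other T cells. Their clean separation shows that the stain worked and locates the positive boundary.
3. Note the intensity of the peak. TRBC1 used alone can produce spurious dim subsets, even in benign blood, and these need dual TRBC1/TRBC2 staining or another clonality assay. This peak is as bright as the normal positive cells, so that concern does not apply.
4. Apply the cutoff. The gate comfortably exceeds the 200-event minimum, and 97% is well above 85%. No further stain is needed to call restriction.
5. Report a TRBC1-restricted CD4+ population lacking CD7 and CD26, consistent with a clone. Include its share of lymphocytes, because the diagnosis depends on clone size, phenotype and clinical findings together.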